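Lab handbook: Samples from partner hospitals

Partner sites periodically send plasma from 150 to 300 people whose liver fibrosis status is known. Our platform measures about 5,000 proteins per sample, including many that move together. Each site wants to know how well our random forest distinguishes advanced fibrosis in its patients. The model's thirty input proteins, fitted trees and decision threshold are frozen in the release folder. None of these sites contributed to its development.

Importance metrics need scrutiny when a panel is being assembled from proteins that pass a knee cutoff in every split. In that work, SHAP can leave fewer survivors than averaged Gini, and repeated pruning can hide losses behind good accuracy. Experience varies among labs, so compare the metrics on identical splits when developing a panel. This panel is already frozen, so use routine external validation.

1. Apply the release's quality filters and preprocessing, because changing them would change what is being tested.
2. Extract the thirty proteins and score everyone with diagnoses concealed. Do not refit or reselect, because the cohort would cease to be independent.
3. Calculate AUC with a 95% interval by bootstrapping patients, to show discrimination and its uncertainty.
4. Report sensitivity and specificity at the stored threshold, since tuning it here would give optimistic figures.
5. Plot observed against predicted risk, because calibration can shift between hospitals even when AUC holds.
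6. Accept good results as support for using the model in that population, since prediction is what the site asked about.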